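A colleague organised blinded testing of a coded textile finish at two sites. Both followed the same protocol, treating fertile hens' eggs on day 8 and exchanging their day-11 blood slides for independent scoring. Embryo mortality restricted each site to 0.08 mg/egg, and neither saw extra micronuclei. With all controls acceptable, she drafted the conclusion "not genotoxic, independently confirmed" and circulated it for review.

Agreement cannot settle this, because both sites shared a toxicity cap far below 1 mg/egg, where embryos can die before a genotoxin shows itself. Amend the protocol to one day-9 treatment, retaining day-11 sampling. Above all, redo the dose search, passing 0.8 mg/egg if solubility allows, since the benefit comes from tolerating perhaps two to ten times as much. Test three or more levels up to the new maximum, with controls. Dosing on successive days has no demonstrated edge. Support for day 9 is slim, so check whether both sites reproduce any increase.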